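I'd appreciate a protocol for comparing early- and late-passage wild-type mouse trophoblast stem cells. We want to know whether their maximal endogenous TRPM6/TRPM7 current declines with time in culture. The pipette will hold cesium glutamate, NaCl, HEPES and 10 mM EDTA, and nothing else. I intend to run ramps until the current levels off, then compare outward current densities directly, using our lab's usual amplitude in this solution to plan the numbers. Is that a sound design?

The size of a whole-cell TRPM6/TRPM7 current depends on the Mg2+ and MgATP that remain inside the cell once it has exchanged with the pipette. With millimolar MgATP in the pipette, native current in these cells is substantially reduced, to roughly 30% at 5 mM, even though heteromers overexpressed in HEK 293 cells are insensitive. Your pipette contains neither magnesium nor nucleotide. After dialysis there is no MgATP inhibition to allow for, so your design is sound and your usual amplitude is the right planning figure.

1. Prepare one batch of pipette solution for the whole comparison, check its pH and osmolarity, and freeze it in aliquots. Keep the bath solution the same throughout.

2. Plate both passages at the same density and record at the same interval after plating. Have a colleague code the dishes if you can.

3. Work out cell numbers from your lab's mean and scatter in this solution and the smallest decline that would matter to you. Spread the cells over several independent cultures.

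4. Alternate early- and late-passage cells on each recording day, with pipettes of similar resistance.

5. After break-in, note capacitance and series resistance, then apply a ramp from -100 to +100 mV every two seconds. The current will grow as the cell's own Mg2+ and MgATP wash out.

6. Wait for the plateau, as you intend, and read the outward current at +80 mV. Exclude cells that lose their seal or access before then, using limits set in advance.

7. Divide each current by cell capacitance and compare the passages, taking account of which culture each cell came from.

Report the plateau densities as measured, with the difference and its confidence interval. You can start recording with the solution you have described.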